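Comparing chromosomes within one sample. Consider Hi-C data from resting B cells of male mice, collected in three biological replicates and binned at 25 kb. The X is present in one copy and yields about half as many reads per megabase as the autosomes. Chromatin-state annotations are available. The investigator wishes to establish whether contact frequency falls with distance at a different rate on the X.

Copy number complicates such a comparison most when homologs lie paired along their length, as in fly somatic cells. There, a chromosome without a partner apparently becomes more flexible, and simulations predict slower contact decay even with unchanged chromatin states. Equalizing reads cannot remove that effect.

These cells come from mice, whose somatic homologs normally occupy separate territories. Each autosome already folds as a lone fibre, just as the X does. No pairing control is needed, and the ordinary analysis applies.

Downsample raw cis counts to equal coverage per bin, and balance each chromosome separately, omitting the first two diagonals. Take the median signal P at each separation s. Fit log P = a + b log s over a shared range that looks linear on logarithmic axes.

Judge the difference in b between the X and the autosomes against the spread among autosomes. If it exceeds that spread across replicates and normalizations, report a folding difference, and use the annotations to see whether it follows chromatin composition.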